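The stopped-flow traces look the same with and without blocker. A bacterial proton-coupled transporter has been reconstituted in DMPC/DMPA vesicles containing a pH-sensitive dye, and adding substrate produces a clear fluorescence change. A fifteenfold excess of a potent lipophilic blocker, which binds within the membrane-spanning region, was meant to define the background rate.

Each trace reflects the transporters left unblocked, which depends on how much compound reaches them through the lipid. DMPC/DMPA may admit it poorly, so unchanged transport at this dose is unsurprising. Limited evidence suggests that the requirement can rise around thirtyfold.

To check, also make POPE/POPG (4:1) vesicles with identical protein loading. Titrate both preparations from 1 to at least 300 equivalents, preincubating for an hour at room temperature, against their own solvent controls. Use the mixture that responds at a low dose, because heavy loading can make vesicles leak.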